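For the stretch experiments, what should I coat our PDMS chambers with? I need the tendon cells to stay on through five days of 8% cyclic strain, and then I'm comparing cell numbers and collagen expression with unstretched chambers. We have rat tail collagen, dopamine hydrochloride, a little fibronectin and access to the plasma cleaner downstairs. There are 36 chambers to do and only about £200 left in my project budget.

I'd use plasma, then polydopamine, then your rat tail collagen. Collagen simply adsorbed to PDMS tends to peel under days of strain, whereas polydopamine anchors it, and you already have everything.

Give the clean chambers about a minute of air plasma, since long exposures leave a brittle skin that cracks. Immediately add fresh dopamine at 0.5 mg/mL in 10 mM Tris, pH 8.5, and leave them open to air for 1 to 2 hours. Rinse until clear, sterilise with 70% ethanol for 20 minutes and wash well. Add collagen at 50 µg/mL in sterile 20 mM acetic acid overnight at 4 °C, then rinse three times with PBS.

Seed at about 10,000 cells/cm², as confluent sheets peel more readily, and allow 24 hours before stretching. Coat the unstretched controls in the same batch, and try two or three chambers for the full five days first. If cells lift, ramp up the strain over the first day and add fibronectin at 5 to 10 µg/mL.

Compare cell numbers by nuclear counts or DNA, because both stretch and polydopamine can skew metabolic assays, and check the spent medium for detached cells. Measure collagen by qPCR, since the coating would contribute to hydroxyproline or Sirius red readings. If you need total collagen protein, replace the collagen coat with fibronectin and spend your money there.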